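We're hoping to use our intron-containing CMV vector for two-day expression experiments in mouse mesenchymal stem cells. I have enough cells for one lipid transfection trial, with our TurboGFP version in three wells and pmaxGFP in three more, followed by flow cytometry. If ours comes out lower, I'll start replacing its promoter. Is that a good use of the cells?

Save them until you have swapped the reporter. In these cells, transiently expressed TurboGFP is dimmer and scores fewer positives than the kit GFP, so a lower result would not implicate your promoter. Replace TurboGFP with the exact pmaxGFP insert, then run that construct, pmaxGFP and a nonfluorescent plasmid together. At 48 hours, compare the fraction of intact cells above the nonfluorescent background and the mean brightness of those positives. Leave your promoter and intron alone unless the vector still lags with the same insert.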